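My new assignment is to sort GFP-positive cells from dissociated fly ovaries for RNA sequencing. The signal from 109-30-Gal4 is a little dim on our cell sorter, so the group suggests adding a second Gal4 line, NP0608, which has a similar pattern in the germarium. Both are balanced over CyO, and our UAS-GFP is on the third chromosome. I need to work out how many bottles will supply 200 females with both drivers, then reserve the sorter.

Normally I would assume that a third of the adults inherit both drivers and multiply up, but that treats the insertions as harmless labels. These two are in the same gene, *sickie*. NP0608 is a lethal *sick* allele, and 109-30-Gal4 fails to complement it. I should expect virtually no double-driver females, which would leave me with a sorter booking and no ovaries.

I will instead cross each driver separately to the reporter. For more signal, I can try a brighter reporter or two reporter copies with a single driver. A small trial will give me the usable adult fraction f and the adults per bottle A, after which 200 females will take about 400/(Af) bottles.

The lethality report gives no counts, so a few flies might escape. I could check a spare vial for straight wings, but rare survivors would never supply a sort.

Every sequencing group must also carry the same driver. One impaired copy of *sick* could affect expression in these cells, and I want that background matched.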